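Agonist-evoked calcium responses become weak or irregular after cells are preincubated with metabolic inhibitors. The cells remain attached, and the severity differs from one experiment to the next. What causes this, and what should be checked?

The likeliest cause is ATP depletion, which slows SERCA, lets the ER store run down and limits the PIP2 needed to make IP3. Cells can stay attached through all of this. Severity varies with how well glycolysis compensates, so standardise glucose, confluence, time since feeding, temperature and exposure time. Then find the lowest effective dose and try 5 to 10 minutes of treatment.

Next comes mitochondrial depolarisation, especially with uncouplers, which alters calcium uptake and store-operated entry even when ATP holds up. Check this with about 20 nM TMRM. Comparing FCCP alone with FCCP plus oligomycin also helps, because protection by oligomycin implicates ATP consumption by the reversed synthase.

The preincubation itself may also contribute through solvent effects, pH drift or dye loss. Run a time-matched vehicle control first. If it also deteriorates, keep solvent at or below 0.1%, use HEPES buffer and shorten the wait. Inspect raw fluorescence and unloaded cells too, since changes in NADH can distort Fura-2 ratios.

If controls are healthy, the quickest discriminating test is 1 µM thapsigargin in calcium-free buffer. A smaller release suggests depleted stores, while a normal release points towards the receptor or IP3 pathway. Adding back 2 mM calcium then tests entry. Measure ATP in parallel wells at the same time point.

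If oligomycin weakens responses while ATP holds up, it may be raising reactive oxygen species (ROS), which can suppress calcium oscillations in smooth muscle. This may not hold in your cells, so measure total ROS and test each inhibitor with and without the mitochondrial antioxidant MitoTEMPO at 10 µM.

High resting calcium with blebbing or propidium iodide uptake means the treatment is too harsh. If variability persists, add freshly diluted inhibitor during an established response, so each cell serves as its own control.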